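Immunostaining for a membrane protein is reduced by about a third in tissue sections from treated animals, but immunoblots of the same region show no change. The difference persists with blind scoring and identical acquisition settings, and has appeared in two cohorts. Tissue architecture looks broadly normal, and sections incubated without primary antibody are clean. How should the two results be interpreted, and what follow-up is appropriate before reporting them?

Both results can be right. The likeliest reading is that total protein is roughly unchanged, while its distribution or accessibility to the antibody has altered. Internalisation or dispersal from clusters can dim staining, as can an epitope masked by a modification or binding partner. Alternatively, the blot may be missing a real loss, because a change in one layer or cell type is diluted in a homogenate, and a one-third drop is easily hidden by saturation or noise.

Check the blot first, since that is quickest. Run a dilution series to confirm that it resolves a 30% difference, normalise to total protein, and see whether the confidence interval actually excludes that drop. Then stain with a second antibody against a different epitope, with and without antigen retrieval. If the difference disappears, masking or cross-reactivity is likely. Include knockout tissue if available, because omitting the primary does not test its specificity.

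If the difference holds, use high-resolution imaging with a membrane marker, or surface biotinylation of fresh tissue, to test for redistribution. Where the loss looks local, blot microdissected samples.

Report both findings, with animals as the replicates, as reduced immunoreactivity without a detectable change in total protein. That wording stands even if the mechanism remains unresolved.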